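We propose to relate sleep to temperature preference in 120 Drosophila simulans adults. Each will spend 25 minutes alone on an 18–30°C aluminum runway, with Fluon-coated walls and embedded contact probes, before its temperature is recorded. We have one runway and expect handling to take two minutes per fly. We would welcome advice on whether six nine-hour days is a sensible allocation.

Review: Misleading infrared readings from bare metal would be the obvious objection, but your contact probes dispose of it.

My concern is the waiting period on which the calendar rests, which resembles the one customary for groups. A wait paid once per group becomes expensive when paid once per animal, and the resulting long sessions let daily rhythms into the data. In D. melanogaster, preference climbs through the light period. If simulans behaves similarly, your evening flies will read too warm relative to your morning flies, possibly obscuring the link with sleep.

Single melanogaster settle within about three minutes, when one untracked reading gives much the same value as at 10–20 minutes. The evidence is limited and the reason unknown, so I can only suspect that simulans does too. Before booking anything, compare readings at 3, 10 and 20 minutes, with about a dozen flies per duration, interleaved at the same time of day. Any drift should be small beside the effect you seek. If so, adopt three-minute trials and test 24 flies in a fixed two-hour window, finishing in five afternoons. If not, use the shortest adequate trial, keep the window, and add runways or days.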